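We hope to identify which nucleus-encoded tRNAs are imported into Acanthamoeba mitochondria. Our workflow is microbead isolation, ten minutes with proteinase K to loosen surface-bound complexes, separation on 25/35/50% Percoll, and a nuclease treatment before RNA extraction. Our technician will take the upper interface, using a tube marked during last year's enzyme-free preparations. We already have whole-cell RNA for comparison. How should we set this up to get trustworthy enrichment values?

Your tube was marked before protease became part of the workflow. Once digested, Acanthamoeba mitochondria can pass through the 35% layer and stop on the 50%, with their membranes undamaged. The suspected reason is loss of attached, lighter organelle fragments. Microbeads have no bearing on the interface reached. RNA taken at the mark could thus be poor in mitochondrial content, making real imports hard to distinguish from carryover.

Do a pilot before making libraries. Split one isolate, omit proteinase K from half, and centrifuge the halves side by side at roughly 42,000 g for 60 minutes at 4 °C. Insert a syringe through the side of each tube and remove about 2 mL per interface. Measure a mitochondrially encoded RNA, a cytosolic RNA and a reticulum marker in every fraction. This matters because the downward move has not been established across strains.

Confirm membrane integrity as well, since depth alone says nothing certain about it. Then apply nuclease to the verified fraction, probably the lower one, and calculate enrichment against your whole-cell RNA.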